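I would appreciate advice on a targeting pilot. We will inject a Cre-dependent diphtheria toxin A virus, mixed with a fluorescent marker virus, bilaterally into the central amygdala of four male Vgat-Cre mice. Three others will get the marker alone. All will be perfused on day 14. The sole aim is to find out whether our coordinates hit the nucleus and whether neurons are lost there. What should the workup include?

Ordinary histology will answer this. The ablation does complicate experiments that wait weeks and then interpret behavior or physiology, because it makes male mice epileptic, essentially all of them by two months. Those experiments need blind seizure scoring before any change is credited to the region's normal function. Your pilot asks only where the injection landed and whether cells disappeared, and neither conclusion depends on the animals being free of seizures.

Keep up routine postoperative checks and perfuse on schedule. Cut serial coronal sections through the whole central amygdala, and stain an evenly spaced series for NeuN. Map the needle track and marker spread onto an atlas, drawing the borders from anatomical landmarks so that cell loss does not shift your outline. With the slides coded, count surviving neurons at matched levels in each hemisphere and express their density relative to the marker-only mice. Inspect the neighboring nuclei for spread as well.

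If the loss is centered on the central amygdala on both sides, accept the coordinates.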